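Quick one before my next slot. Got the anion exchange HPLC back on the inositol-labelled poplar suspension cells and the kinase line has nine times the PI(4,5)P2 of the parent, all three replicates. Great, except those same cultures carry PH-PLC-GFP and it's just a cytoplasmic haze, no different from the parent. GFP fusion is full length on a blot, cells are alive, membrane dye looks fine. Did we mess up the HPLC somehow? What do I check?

Your HPLC is probably right, so keep the line. PH-PLC-GFP is normally cytosolic in plant cells, and in Arabidopsis roots it can stay that way even when a kinase raises PI(4,5)P2 massively. The same is plausible in poplar, so judge your lines by lipid measurement.

Why it misses the rise is unsettled, but these are the possibilities:

- The lipid is bound by endogenous proteins that outcompete the reporter, or is on internal membranes. Measuring it in a plasma membrane fraction would help locate it.
- Membrane binding is still too weak to see above excess free reporter. Image the dimmest cells and compare line profiles with your membrane dye, since the vacuole presses cytoplasm against the edge. A tandem PH reporter is more sensitive.
- The extra lipid is turning over quickly, perhaps into Ins(1,4,5)P3, which competes for this domain. Check InsP3 in the aqueous fractions if you kept them, or try a Tubby domain reporter, which is much less affected.

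In your next slot, you can give both lines about 250 mM NaCl and image for thirty minutes, keeping the membrane dye so that plasmolysis doesn't fool you. Recruitment shows that the reporter can respond, but not that it detects your kinase's product. No recruitment in either line argues for changing reporter, validating any replacement against the HPLC. Later, try a PI4P reporter such as PH-FAPP1 in another colour. Less plasma membrane signal than in the parent would support the kinase consuming its substrate.

For the HPLC, just confirm that the peak matches a deacylated PI(4,5)P2 standard, clear of PI(3,5)P2, and that the increase survives normalising to total inositol lipid counts. See whether PI4P fell in the same traces. A mass assay would give independent confirmation.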